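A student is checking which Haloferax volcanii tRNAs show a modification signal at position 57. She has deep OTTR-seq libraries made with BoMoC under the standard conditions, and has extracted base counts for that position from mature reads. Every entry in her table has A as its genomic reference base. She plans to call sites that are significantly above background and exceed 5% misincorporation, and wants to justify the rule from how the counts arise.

Each of the n reads covering a site has some chance of carrying a mismatch, either because a modification misdirects the enzyme or through background error. With k mismatches, k/n estimates that combined probability.

As n grows, sampling error shrinks, but systematic differences between unmodified sites remain. A slightly noisy site therefore eventually becomes significant. It follows that a call also needs a minimum rate lying above most of the background.

That minimum depends on which bases are examined. In these libraries, background at G and C often passes 5%, so a scan including them needs a 10% cutoff for those bases. Here every reference base is A, whose background is lower. The single 5% cutoff is appropriate, and she can proceed as planned.

For background t, she can use the 75th percentile of rates across all mature A positions in the libraries. She then calculates p = BetaCDF(t; k + 1, n − k + 1), applies Benjamini–Hochberg adjustment, and calls entries with adjusted p < 0.05 and k/n above 5%. Positive calls are consistent with the known m¹I57, although rates alone do not prove the chemistry.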